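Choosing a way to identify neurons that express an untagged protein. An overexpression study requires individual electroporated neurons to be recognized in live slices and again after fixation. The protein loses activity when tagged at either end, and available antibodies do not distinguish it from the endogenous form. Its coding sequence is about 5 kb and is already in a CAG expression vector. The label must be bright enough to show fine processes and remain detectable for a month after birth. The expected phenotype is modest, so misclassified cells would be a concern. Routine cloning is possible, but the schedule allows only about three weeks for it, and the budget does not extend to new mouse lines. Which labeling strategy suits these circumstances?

I would insert IRES-EGFP after the stop codon in the existing CAG vector. The protein keeps its native ends, and because both products come from one transcript, a green cell is very likely to express it. The resulting plasmid of roughly 11 kb can still be electroporated, and the cloning fits within three weeks. Sequence the whole plasmid, use an endotoxin-free prep at 1 to 2 µg/µl, and use IRES-EGFP without the insert as the control, padded to a similar length with noncoding DNA outside the expression cassette. Length matters because in cortex, smaller plasmids tend to also label earlier-born, deeper neurons, probably by traveling farther from the ventricle. Check distance from the pia and compare cells at matched depths.

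The weakness is brightness, since the gene after an IRES is expressed less strongly. Anti-GFP staining solves that in fixed tissue. For fine processes in live slices, add CAG-tdTomato at 0.3 to 0.5 µg/µl, using green in the soma to classify cells and red to trace them. Red-only cells may be that deeper population, so they make poor controls. CAG expression normally lasts well beyond a month in electroporated cortical neurons. Pilot one litter at the final age, and if live green is too faint, select cells by red and classify them after staining. Biocytin in the pipette makes recorded cells easy to find again.

Simply mixing the existing plasmid with a separate reporter is the fallback if cloning stalls. Use the expression plasmid in about threefold molar excess and choose a reporter of similar size and supercoiling (compare them uncut on a gel), since excess alone may not remove the depth bias. Labeled cells that express little or none of the protein would dilute a modest phenotype. In situ hybridization against a vector-specific part of the transcript can estimate that error.

A 2A linker gives a brighter reporter, but leaves a peptide tail on the upstream protein or a proline on the downstream one. Given this protein's sensitivity, placing it after GFP-P2A is worthwhile only if a quick assay shows that the proline is tolerated.

Before committing animals, confirm in cultured cells that the construct produces full-length, active protein. The existing antibody will serve for a blot against control-transfected cells.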